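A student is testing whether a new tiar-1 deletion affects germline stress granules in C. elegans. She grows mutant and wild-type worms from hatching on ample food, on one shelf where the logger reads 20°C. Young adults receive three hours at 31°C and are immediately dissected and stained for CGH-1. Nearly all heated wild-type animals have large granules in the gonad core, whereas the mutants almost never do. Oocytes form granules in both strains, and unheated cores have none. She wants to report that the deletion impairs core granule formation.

She should score the slides as usual and report the defect in the mutant.

**1. What else can produce responsive oocytes beside an empty core, and does it apply here?**

That pattern also arises when worms are raised at 24°C, as germline reporter strains often are to limit silencing. Such animals rarely form large core granules, although oocyte granules and hsp-16.2 induction persist. Had her mutants grown up warm, she would have needed a new cohort. However, both strains were at a measured 20°C from hatching, so that cause is absent. The strong response in wild-type cores also shows that the assay worked in the relevant compartment. She has no reason to change the rearing or increase the heat.

**2. How should she complete the measurement?**

She should set size cutoffs from pilot images of heated and unheated wild type, then assign each core to the large, small or no-granule class, ideally without knowing its genotype. Perinuclear P granules are left out. Oocytes receive a separate score because their granules have different requirements. For each group, she divides the number of animals with large core granules by the number scored.

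Ordinary replicates should follow the same routine. She picks fed mid-L4s about two days after plating L1s, holds them at 20°C for 18–20 hours, and places sealed, seeded plates in a 31°C bath for three hours while controls stay at 20°C. Prompt fixation matters because granules vanish over roughly four hours.

**3. What may she conclude?**

She may conclude that the mutant is defective in forming large CGH-1 granules in the core under this heat treatment, as expected when tiar-1 is lost. The remaining oocyte granules fit that reading. Her images do not address other stresses or somatic tissues, and any claim about protection of embryos would need its own viability measurement.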